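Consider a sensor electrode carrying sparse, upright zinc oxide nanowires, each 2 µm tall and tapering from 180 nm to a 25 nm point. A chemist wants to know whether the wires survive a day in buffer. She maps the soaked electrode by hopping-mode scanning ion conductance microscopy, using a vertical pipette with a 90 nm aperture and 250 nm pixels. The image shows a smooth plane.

Intact wires could give this same image. The microscope records height only when current falls to the setpoint. Walls almost parallel to the pipette barely obstruct that current, so the pipette can descend to the substrate, missing a sharp wire entirely instead of broadening it.

Tilt the pipette and its hopping axis to face the walls, for example to 33° above the substrate, and rescan with hops exceeding height/sin 33°, here 3.7 µm. No critical angle is established, so confirm that these settings detect fresh wires before concluding that any have dissolved.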